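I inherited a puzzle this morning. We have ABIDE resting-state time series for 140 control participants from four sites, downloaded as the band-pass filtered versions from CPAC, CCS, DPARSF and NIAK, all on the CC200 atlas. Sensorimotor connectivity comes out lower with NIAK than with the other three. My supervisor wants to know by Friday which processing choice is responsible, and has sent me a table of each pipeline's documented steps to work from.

These files come from someone else's batch jobs, and their names record the options requested. If a step never runs, the output can still land in the "filtered" folder. That is a known fault in ABIDE, where NIAK's filtered series equal its unfiltered ones while the other three are really band-passed. Ranking the rows of my table would miss it, so I need to establish what happened to our copies.

First I'll fetch the unfiltered versions for the same people and atlas, and compute max |filtered − unfiltered| per person and pipeline. Zero means the option did nothing.

Identical files could both be filtered, so I also need power spectra, using each site's repetition time. A 0.01–0.1 Hz filter should leave little power above 0.1 Hz. I won't judge by the low end, which drift removal also suppresses.

Then I'll compare unfiltered series throughout. With z = arctanh(r), I'll calculate each person's pipeline gap for each network, before and after matching. The change estimates what the mismatch contributed. If I model individual edges, I'll include pipeline, filter and their interaction, with random intercepts for site and subject within site, adding atlas terms if we use more atlases. I must refit without NIAK, because duplicates dilute the filter effect and manufacture an interaction.

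I expect filtering to account for a few hundredths in z, though that guide rests on one release. A large gap will probably survive.

Finally, I'll subtract mean between-network correlation from mean within-network correlation, staying on CC200. A value near zero means checking region order and alignment before interpreting anything.

Friday's report will lead with any verified mismatch and its measured share. Motion regression, scrubbing, slice timing, smoothing and registration remain untested until I vary them singly.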